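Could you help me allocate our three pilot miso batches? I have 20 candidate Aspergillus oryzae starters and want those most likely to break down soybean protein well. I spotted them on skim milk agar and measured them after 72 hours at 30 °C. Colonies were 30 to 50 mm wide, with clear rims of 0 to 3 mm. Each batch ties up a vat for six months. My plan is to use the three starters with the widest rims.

Please rescreen before committing the vats. Your colonies may be covering the agar they clear, so those rims could be selecting slow spreaders. An earlier reading may catch too little enzyme.

1. Spot about 1,000 conidia per starter on replicate, equally deep plates of one nitrate-free skim milk recipe.
2. Allow three days at 30 °C, then outline and photograph the colonies.
3. Bag the plates and refrigerate them at 4 °C for seven days. This is the essential change, because growth stops while secreted protease continues clearing outward.
4. Record the diameters of the colony (C) and clearing (H), and shortlist by (H − C)/2.

Try a few plates first, as the schedule has not been optimized. Look for stationary colony edges, a halo around a known producer and opaque uninoculated agar. If the colonies crowd the dish, shorten growth for every starter.

Keep near ties on your shortlist and assay their supernatants at your miso's pH and temperature. Plate rankings can change in koji, so check small koji batches before assigning the vats.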